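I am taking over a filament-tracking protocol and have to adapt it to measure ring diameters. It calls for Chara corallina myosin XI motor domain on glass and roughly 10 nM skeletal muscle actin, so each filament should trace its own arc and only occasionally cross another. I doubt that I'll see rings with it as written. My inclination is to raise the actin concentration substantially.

Adding actin is the usual response to missing rings, and it backfires on an already crowded surface, where it encourages streams and makes rings slower to form and less common. This protocol uses only 10 nM, though. Rings depend on filaments interacting, and mine would barely touch, so my inclination is right.

I'll go up to 2.4 µM with just a trace labelled, which should put about 15 filaments on each square micrometre, and measure diameters once ATP has been present for 10 minutes.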